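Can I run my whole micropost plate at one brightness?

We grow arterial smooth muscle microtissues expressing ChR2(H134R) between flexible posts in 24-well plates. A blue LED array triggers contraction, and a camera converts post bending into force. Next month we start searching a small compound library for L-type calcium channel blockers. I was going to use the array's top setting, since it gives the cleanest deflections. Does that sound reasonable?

One brightness is fine, provided nifedipine can abolish the response to it. Strong illumination seems to let enough calcium through ChR2 to sustain contraction without L-type channels, so your cleanest deflections could be almost blind to the compounds you want. The evidence is pharmacological and comes from mouse arteries, which means your microtissues need their own calibration.

Give one plate to this. Measure irradiance at tissue height, then cover roughly 0.01 to 7 mW/mm², with plenty of points under 0.2. Read force at plateau, allowing about seven minutes. Run matching wells in 1 µM nifedipine, having checked that it almost eliminates their KCl response.

Fit both sets to F = Fmax/[1 + (EL50/I)^s], where I is irradiance, EL50 is the midpoint, and s is steepness. Screen below the brightest level where nifedipine leaves no more than 5% of control force, and accept the smaller deflections. Above 0.1 mW/mm², verify stable intracellular pH too, because proton flow through ChR2 can alkalinize cells.

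Keep nifedipine wells on every plate, and confirm hits by patch clamp.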